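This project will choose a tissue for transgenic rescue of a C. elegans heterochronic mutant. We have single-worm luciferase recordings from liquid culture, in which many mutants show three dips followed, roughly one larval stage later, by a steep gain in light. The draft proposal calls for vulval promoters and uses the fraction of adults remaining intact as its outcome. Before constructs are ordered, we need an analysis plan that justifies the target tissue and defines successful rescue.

**Prerequisite.** Promoter selection will wait until the injury is located. A rise at an expected molt can reflect unshed pharyngeal cuticle, so assuming rupture could direct every construct at the wrong organ. Anatomical evidence for this reading is limited to lin-28; lin-46, and we must verify it here.

**Sampling.** We will repeat the recording, order molts within each trace, and note whether each rise replaces or follows a dip. After the event, we will collect those individuals and mutants with ordinary traces, preserving well identities. Agar cultures are unsuitable because the defect may require liquid.

**Diagnosis.** Differential interference contrast images will be scored for cuticle attached through the mouth plug, pharyngeal tearing and vulval extrusion. Brightening alone will not count as death.

**Decision.** If shedding fails, we will include pharyngeal and epidermal promoters, since the injury site does not establish where the gene acts. Rescue will mean completing the fourth molt under the same stated culture conditions, with attempts reported separately. If animals truly rupture, vulval constructs remain reasonable, and molt counts will be treated as minimums.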